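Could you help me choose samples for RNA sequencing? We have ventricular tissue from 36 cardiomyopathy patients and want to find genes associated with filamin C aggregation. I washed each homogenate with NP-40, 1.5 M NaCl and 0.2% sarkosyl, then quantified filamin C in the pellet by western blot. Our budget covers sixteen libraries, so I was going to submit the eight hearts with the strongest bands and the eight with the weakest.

Rebuild the ranking before ordering libraries. Filamin C binds actin, which survives those washes, so your strongest bands may mark hearts with the most functional protein. The weakest could even hold more aggregates, though that needs testing for filamin C.

On spare tissue, develop a harsher extraction using Triton, dense sucrose, overnight salt with DNase, and 0.5% sarkosyl. Accept it only when the pellet has no detectable actin and still contains a known aggregate. Process all 36 hearts that way, and choose your sequencing groups by the filamin C that remains.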